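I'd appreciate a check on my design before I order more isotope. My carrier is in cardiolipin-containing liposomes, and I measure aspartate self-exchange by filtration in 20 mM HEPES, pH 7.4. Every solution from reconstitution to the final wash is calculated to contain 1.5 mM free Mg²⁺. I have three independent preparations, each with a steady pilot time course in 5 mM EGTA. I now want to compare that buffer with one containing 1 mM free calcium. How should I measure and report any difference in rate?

Your direct comparison is suitable. This sort of experiment misleads when chelation leaves anionic liposomes in low-salt buffer without divalent cations. Uptake can then fail, apparently because the membranes become unstable, and restoring calcium resembles regulation. Your vesicles have 1.5 mM free magnesium throughout, so their headgroups keep their counter-charges in both conditions. You can go ahead with the buffers as designed.

1. Split each preparation between the two conditions, so that each pair shares its lipid composition, substrate loading and protein incorporation.
2. Make the calcium buffer with about 6 mM CaCl₂ against your 5 mM EGTA, which leaves roughly 1 mM free. Readjust it to pH 7.4, because calcium binding releases protons from EGTA.
3. Equilibrate both portions at the same temperature for the same time. Start the reactions with identical concentrations of labelled aspartate, and alternate which condition goes first.
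4. Take several early samples, using your pilot curves to choose the linear interval. Filter and wash each sample in the same way.
5. Run protein-free liposomes alongside, and subtract their counts as background.
6. Convert counts into moles using the specific activity. Fit the initial slopes and divide by the moles of carrier incorporated.
7. Calculate the ratio of the calcium rate to the EGTA rate for each preparation. Average the logarithms of those ratios, calculate a 95% confidence interval, and transform back. Your sample size is three, however many filters you count.

Show the paired rates beside the overall ratio. An interval lying wholly above one supports stimulation by calcium under these conditions. A narrow interval around one indicates little or no effect, while a wide one calls for more preparations. Finding which part of the protein mediates any response would be a separate question.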